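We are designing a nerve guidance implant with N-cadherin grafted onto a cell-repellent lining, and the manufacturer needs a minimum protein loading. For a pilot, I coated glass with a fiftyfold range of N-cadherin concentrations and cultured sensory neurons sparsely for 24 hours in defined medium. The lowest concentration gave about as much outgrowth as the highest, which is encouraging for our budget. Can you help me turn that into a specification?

Please hold off on specifying that lowest dose. Neurons can extend axons on plain glass under your conditions, seemingly by using proteins they shed. Your repellent lining would offer little such help, so a loading that looked sufficient could fail. Evidence from different groups is mixed, so run protein-free glass to see whether this applies to you.

Then find the requirement with the background removed:

1. Order hexagonal arrays of 5 nm gold dots at 30, 55, 70, 85 and 140 nm spacing, verified by electron microscopy.
2. Passivate the exposed glass with polyethylene glycol (PEG) silane. This matters most, and PEG without protein must remain essentially free of cells.
3. Treat the gold with thiol-nitrilotriacetic acid, then nickel. Add ectodomain bearing a membrane-proximal His tag at 1 µg/mL in PBS overnight at 4°C, and wash five times for 15 minutes.
4. Score attachment and outgrowth independently, extending the spacing until attachment fails.

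Convert the widest spacing that reliably supports both into molecules/µm² using 1.155 × 10⁶/d², with d in nanometers and one protein assumed per dot. Add a margin, and confirm that loading on the actual lining.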